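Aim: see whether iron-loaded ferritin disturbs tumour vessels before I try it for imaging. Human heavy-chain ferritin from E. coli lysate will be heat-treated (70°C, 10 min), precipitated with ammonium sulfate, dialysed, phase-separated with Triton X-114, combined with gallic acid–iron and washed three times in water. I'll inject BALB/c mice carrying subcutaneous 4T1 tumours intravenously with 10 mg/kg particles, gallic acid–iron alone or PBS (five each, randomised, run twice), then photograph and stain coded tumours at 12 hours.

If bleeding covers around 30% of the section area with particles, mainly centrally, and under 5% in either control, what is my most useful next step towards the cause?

Central tumour bleeding within hours of injecting an E. coli product brings endotoxin to mind, because it causes haemorrhagic necrosis through TNF, and neither control contains bacterial material. However, Triton X-114 phase separation is an endotoxin removal step, typically taking out roughly 99%. A 20 g mouse receives about 200 µg of particles, while extensive tumour haemorrhage generally takes micrograms of endotoxin. Even a residue of 1,000 EU/mg would deliver only about 20 ng. The separation would have to have performed badly for endotoxin alone to explain this much bleeding, which a routine batch assay would reveal.

The 30% against under 5%, in randomised, coded and repeated groups, is therefore best read as an effect of the particles. Spontaneous central necrosis in 4T1 tumours is already represented in the controls. What remains open is whether the ferritin shell is sufficient or needs its cargo, since free gallic acid–iron may never reach the tumour in the same amount.

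The most useful next step is to compare unloaded ferritin with loaded particles, using the same protein batch, washes and protein dose, alongside PBS at 12 hours. If only loaded particles cause bleeding, that points to ferritin-delivered iron complex, and iron chelation is the follow-up. If empty ferritin does the same, the iron is unnecessary and attention moves to the protein preparation.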